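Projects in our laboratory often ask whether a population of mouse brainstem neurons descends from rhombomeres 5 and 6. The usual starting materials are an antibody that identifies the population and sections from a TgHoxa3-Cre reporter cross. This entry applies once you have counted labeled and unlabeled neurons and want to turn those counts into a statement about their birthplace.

1. Repeat the cross with MafB-Cre before excluding r5/r6. It includes caudal r6, whose descendants TgHoxa3-Cre leaves unlabeled.
2. Breed Egr2-Cre to that reporter too, because its r5 stripe shows where r6 begins.
3. Confirm each driver's caudal limit in matched embryos near E11.5, because a negative result excludes only territory that recombined.
4. Compare the percentages of your neurons labeled, because the domains end at successive levels. Three positive drivers indicate r5, MafB-Cre plus TgHoxa3-Cre indicates rostral r6, and MafB-Cre alone suggests caudal r6. A verified MafB-Cre negative supports another birthplace.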